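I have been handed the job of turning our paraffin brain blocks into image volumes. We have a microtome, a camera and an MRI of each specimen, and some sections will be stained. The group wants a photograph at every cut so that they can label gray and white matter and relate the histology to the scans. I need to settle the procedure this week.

The usual choice would be to shoot straight at the block, but I would be looking through wax at several depths at once. The textbook fix, reflection at Brewster's angle, has its own flaw. Perfect alignment gives a surface picture full of knife scratches with hardly any tissue contrast, presumably because the wax's shine dominates.

So that angle is only my starting point. With refractive index n, arctan(n) comes to around 57° from normal. I will set the camera and a large, uniform light on opposing sides, lay the block's long axis horizontally, and select s-polarization with a polarizer.

My real effort belongs in the next move. With both tissues exposed, I will nudge the light upward a few degrees, pointing it back down at the face. The camera and polarizer stay put. I want several versions of that same face, running from too close (scratches, faint anatomy) to too far (buried tissue). Between them I will take the strongest contrast that still shows essentially only the surface. I can live with leftover scratches, since removing them optically costs depth accuracy.

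Then I bolt the light down. I must name tissues from anatomy, because moving the light can flip which is brighter. Old thresholds will need rechecking.

For geometry, I need a telecentric lens and an affine fit to a grid photographed where the knife cuts. Frames get translated along the travel direction and nothing else. For scratches, I will test neighbor-based column normalization against masking their Fourier band with the center intact, median filter both, and keep the better one.

The lighting benefit has not been quantified, so I need my own checks. I will look for depth smears in orthogonal slices and overlay the matching stains. If those pass, the MRI goes onto the stack by nonlinear 3D registration, followed by the sections in 2D.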